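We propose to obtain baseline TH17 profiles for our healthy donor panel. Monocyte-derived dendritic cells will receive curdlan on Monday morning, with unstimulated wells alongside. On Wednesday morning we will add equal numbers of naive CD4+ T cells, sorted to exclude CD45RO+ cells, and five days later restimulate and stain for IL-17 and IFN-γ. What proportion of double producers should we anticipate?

Most reviewers would ask about contaminating memory cells, but your sort deals with those.

A subtler issue in any two-stage culture is whether the first population is ready when the second arrives, since a slowly generated signal cannot guide decisions made before it exists. T cells added within hours of curdlan yield TH17 cells that mostly make IFN-γ, probably because TGF-β activation lags behind. Such a result would call for longer priming and a rescue test with active TGF-β1.

Monday to Wednesday, however, is 48 h, which is known to suffice for this cell type and stimulus. Proceed as written. Anticipate IFN-γ in roughly a fifth of IL-17+ cells, treating that as a guide because it rests on few donors. Report it with total IL-17+ frequency as the response to dendritic cells primed for 48 h.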